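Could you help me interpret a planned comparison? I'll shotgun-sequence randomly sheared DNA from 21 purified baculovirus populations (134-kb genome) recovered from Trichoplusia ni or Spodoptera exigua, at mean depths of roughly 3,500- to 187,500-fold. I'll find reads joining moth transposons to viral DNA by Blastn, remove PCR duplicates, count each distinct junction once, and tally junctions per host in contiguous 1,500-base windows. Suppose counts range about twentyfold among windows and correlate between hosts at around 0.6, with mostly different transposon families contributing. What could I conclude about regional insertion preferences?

Your genome gives about 90 windows, so a correlation of 0.6 has a rough 95% interval of 0.45 to 0.7, somewhat wider if neighbouring windows behave alike. With tens of junctions or more per window, counting noise would produce perhaps a two- to threefold range, well short of twentyfold.

I would first consider uneven detection. The roughly fiftyfold spread in depth determines which populations dominate, but it affects all windows within a library. Local coverage would have to vary many-fold to explain your pattern, whereas randomly sheared viral DNA usually varies by around twofold at this scale. Random library chimeras should also broadly follow coverage, and would rarely join precisely at transposon ends.

Target sites could also run out. A moderately AT-rich window holds roughly a hundred TA sites but only about ten TTAA sites, so deep libraries may capture independent insertions at the same position, which you count once. That would flatten hotspots, making your range conservative. Motif density could contribute to the shared pattern, although TA density is unlikely to vary anywhere near twentyfold.

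Finally, you only see genomes that were replicated and packaged, so selection could deplete the same regions in both hosts. However, cells are commonly infected by several baculovirus genomes, allowing disrupted genes to be complemented. This weakens the filter, though it does not remove it.

You could conclude that recovered insertions are strongly nonuniform and favour partly the same regions in both hosts, with about 36% of the variance shared. Because mostly different families contribute, one transposon's specificity or shared ancestral insertions are unlikely explanations, and properties of the viral genome are the likeliest cause. Report this as a shared regional preference among recovered insertions, alongside window coverage and motif counts, leaving open the contributions of sequence, accessibility and tolerance of insertion.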